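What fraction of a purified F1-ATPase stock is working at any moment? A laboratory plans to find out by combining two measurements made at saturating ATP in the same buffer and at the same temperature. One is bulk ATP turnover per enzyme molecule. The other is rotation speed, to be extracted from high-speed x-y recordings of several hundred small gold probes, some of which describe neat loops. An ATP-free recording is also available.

Each revolution consumes three ATP. If a fraction p of molecules turns at mean speed v, bulk turnover is k = 3pv. Hence p = k/(3v), assuming attachment and probe load leave speed unchanged.

Underestimating v by a fifth would therefore inflate p by a quarter. Neat loops invite such an error because they can be a small, slow subset, even when their kinetics look normal. Accumulating angles from blurred tracks also lowers v, as apparent center crossings lose revolutions.

To recover v, note that random motion has no preferred handedness. In the two-sided power spectrum of x + iy, subtracting backward power R from forward power F cancels it on average, leaving steady one-way rotation as a peak.

For every single probe, calculate sum(F − R)/sum(F + R) between min(10 Hz, 5% of typical speed) and half the frame rate. Demand at least 0.15 overall and 0.2 during rotation, or more if needed to reject nearly all ATP-free probes. Fit a Gaussian to the rotating stretch's F − R, requiring at least 80% of its area. Average the Gaussian centers, which must lie well below half the frame rate, to obtain v.

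Since the selection effect is not well quantified, recalculate p from the loops alone to see its local size.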